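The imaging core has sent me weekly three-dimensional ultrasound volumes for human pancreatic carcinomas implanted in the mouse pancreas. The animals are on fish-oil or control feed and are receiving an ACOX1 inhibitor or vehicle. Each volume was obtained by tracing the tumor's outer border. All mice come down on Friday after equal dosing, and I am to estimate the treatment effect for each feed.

An outer border, however precisely traced, encloses fluid, necrosis and stroma along with cancer. Ultrasound volume therefore shares the weakness of calipers: with fish oil and ACOX1 inhibition, cells could vanish inside an unchanged outline. I will make viable burden primary before Friday.

I need each tumor weighed, halved, drained consistently and reweighed, then sectioned completely at three or more evenly spaced levels. I will order pan-keratin, vimentin and nuclear staining, plus adjacent H&E.

The essential step is scoring entire sections, torn ones included, for keratin-positive cancer cells with intact nuclei outside necrosis. Host pancreas also contains keratin, so I must exclude it. I will score blind with constant thresholds and spot-check each arm by hand.

Each mouse's burden equals drained weight times the viable share of tumor tissue area, with necrosis and stroma counted as tissue and holes omitted. Log burden then gives me the drug effect per feed and the interaction.

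I cannot assume how large the discrepancy will be at this site, so I will plot burden against ultrasound volume and examine the composition of tumors that disagree.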